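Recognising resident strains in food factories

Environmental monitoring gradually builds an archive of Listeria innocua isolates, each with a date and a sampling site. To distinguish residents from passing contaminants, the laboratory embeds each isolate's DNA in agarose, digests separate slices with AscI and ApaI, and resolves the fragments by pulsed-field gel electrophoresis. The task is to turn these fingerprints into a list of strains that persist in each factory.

The customary demand for two readable profiles comes from work on L. monocytogenes. In L. innocua, some clones consistently yield no usable ApaI profile despite clear AscI bands. Discarding incomplete records therefore erases whole strains, which may include the oldest residents and most of the archive.

Build the classification on AscI. Cluster all acceptable patterns by Dice similarity and UPGMA at 1.5% position tolerance, grouping those that are indistinguishable. Give each unsuccessful ApaI digest one further attempt with a fresh plug and a control that ApaI is known to cut. A second failure counts as "ApaI non-typeable" provided that the control works and AscI digests the same plug. The pulsotype then consists of the AscI pattern and either the ApaI pattern or this status.

Apply a preset persistence threshold within each factory, such as recurrence over six months or more. Mark single-enzyme assignments and sequence representatives, since shared failure does not establish identity. Recurrence may also reflect reintroduction. Evidence on how common these clones are is limited, so each laboratory should measure its own failure rate.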